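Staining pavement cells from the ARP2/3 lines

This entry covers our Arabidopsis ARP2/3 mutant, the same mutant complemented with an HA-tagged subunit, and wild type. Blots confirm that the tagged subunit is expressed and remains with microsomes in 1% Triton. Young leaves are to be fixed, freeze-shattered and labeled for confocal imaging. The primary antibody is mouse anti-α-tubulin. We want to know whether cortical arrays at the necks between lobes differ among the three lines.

Use ordinary aldehyde fixation. Extra anchoring matters when ARP2/3 itself is being stained, because detergent can remove it from aldehyde-fixed cells despite its behavior in microsomes. That job calls for the crosslinker MBS before and during fixation. Here the antibody recognizes tubulin, and aldehydes hold microtubules well. Losing ARP2/3 after fixation would not affect the measurement.

1. Prepare PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9). The EGTA binds calcium, which destabilizes microtubules.
2. Fix leaves of matching age for one hour in PEM with 2% fresh formaldehyde, 0.5% glutaraldehyde and 0.05% Triton. Stay at room temperature, since cold can depolymerize unfixed microtubules.
3. Wash twice for 10 minutes in PEM with 0.05% Triton to remove fixative.
4. Blot, freeze between slides in liquid nitrogen, and shatter between cold blocks. The cracks let antibodies past the cuticle and wall.
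5. Shake gently for one hour in PBS with 0.1% Triton to open the membranes.
6. Wash twice for five minutes in PBS with 0.05% Triton and 50 mM glycine to quench remaining aldehydes.
7. Block for 30 minutes in PBS with 1% BSA to limit nonspecific binding, then apply anti-tubulin overnight at 4°C. Leave the primary off one sample to reveal background.
8. Wash three times in PBS, add fluorescent anti-mouse secondary for two hours in the dark, and wash again to clear unbound antibody.
9. Mount in antifade and collect cortical stacks at identical settings so that the lines can be compared.
10. Score evenly labeled cells from several plants per line. Skip blank cells, which usually were never cracked, and confirm that microtubules look continuous in every genotype so that poor preservation is not read as a phenotype.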